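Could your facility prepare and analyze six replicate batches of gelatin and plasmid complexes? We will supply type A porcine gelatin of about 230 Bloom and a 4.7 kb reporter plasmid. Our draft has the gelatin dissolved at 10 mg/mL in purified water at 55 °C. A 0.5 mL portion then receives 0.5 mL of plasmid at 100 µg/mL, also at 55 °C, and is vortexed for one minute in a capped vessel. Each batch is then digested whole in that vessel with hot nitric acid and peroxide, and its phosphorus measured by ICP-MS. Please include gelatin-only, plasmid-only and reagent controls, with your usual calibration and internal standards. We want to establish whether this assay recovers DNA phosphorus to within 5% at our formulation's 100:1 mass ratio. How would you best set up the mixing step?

Each batch will contain 5 mg of gelatin and 50 µg of DNA, which gives your 100:1 ratio and roughly 5 µg of DNA phosphorus. Diluted to between 10 and 50 mL after digestion, that is about 100 to 500 µg/L, a workable range for ICP-MS with normal interference control. Your 5% tolerance therefore corresponds to about 0.25 µg of phosphorus.

Type A gelatin generally carries a net positive charge in purified water, so it will associate with the plasmid. Depending on how we mix, the product could remain dispersed, clump, collect in foam or coat the wall. That would matter greatly if we withdrew a sample or poured the mixture into another tube. Here the acid goes into the same vessel and digests the whole batch, including any film on the wall, so coatings or surfactants would only add possible contamination.

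Heat and vortexing are similarly harmless to this measurement. At 55 °C the gelatin stays fluid, and a plasmid that is nicked or sheared still contains all its phosphorus. The cap retains splashes, and phosphate is not volatile under ordinary nitric acid and peroxide digestion.

The gelatin's own phosphorus is less predictable. If it contained 100 µg per gram, it would add 0.5 µg, or about 10% of the DNA signal. Your gelatin-only control measures that contribution for subtraction, while the plasmid-only control gives the comparison without gelatin. Residual carbon can alter the phosphorus response, but 5 mg is a light digestion load, and any remaining bias is part of what you are asking us to find out.

I cannot promise recovery within 5% before seeing the six results, but I am confident that mixing is unlikely to limit it. We would follow your draft, placing 0.5 mL of gelatin in a clean digestion vessel, adding 0.5 mL of plasmid with both at 55 °C, capping it and vortexing for one minute.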